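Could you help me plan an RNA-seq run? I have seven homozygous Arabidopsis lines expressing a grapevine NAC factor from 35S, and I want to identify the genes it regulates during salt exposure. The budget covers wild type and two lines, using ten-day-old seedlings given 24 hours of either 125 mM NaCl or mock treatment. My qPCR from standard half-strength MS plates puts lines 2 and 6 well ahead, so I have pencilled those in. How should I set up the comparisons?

Your target list depends on the NAC transcript being present in the salted seedlings, so settle that before paying for libraries. Even under 35S, a message that is abundant on standard plates can dwindle in salt, and real targets would then seem unresponsive. Nobody knows how common this is, but qPCR will answer it for your lines.

1. Give all seven lines and wild type your exact salt and mock treatments, with at least three independent pools each.
2. Compute ΔCt as transgene Ct minus the mean Ct of salt-stable references.
3. Sequence the two lines with the lowest ΔCt in salt, even if they are not 2 and 6.
4. Record retention, 2^−(ΔCt salt − ΔCt mock). If it sits below one by more than replicate scatter in several lines, investigate the construct first, because missing targets would be uninterpretable.
5. Fit genotype, treatment and their interaction to the read counts. Prioritize genes that differ from wild type under salt in both lines, and check whether their changes follow transgene abundance.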